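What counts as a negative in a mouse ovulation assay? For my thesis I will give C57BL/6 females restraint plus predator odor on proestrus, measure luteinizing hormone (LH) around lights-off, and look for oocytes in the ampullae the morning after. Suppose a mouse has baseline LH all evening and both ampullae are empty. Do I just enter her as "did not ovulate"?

First tease both oviducts open along their whole length with fine needles. Most stressed mice like yours will be empty throughout, but an occasional one has oocytes beyond the ampulla. That finding comes from very few animals of one strain under one stress protocol, so check each of your own cohorts.

Report any such mouse separately, with timing unconfirmed. Early ovulation and faster transport are both possible, and position cannot tell you which occurred. Enter "no ovulation detected by collection" only after both complete oviducts prove empty.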